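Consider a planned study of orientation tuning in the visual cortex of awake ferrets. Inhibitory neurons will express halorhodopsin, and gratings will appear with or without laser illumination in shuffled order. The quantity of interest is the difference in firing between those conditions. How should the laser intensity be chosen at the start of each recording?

Let R be the original response, C any lasting change from calibration, and E the laser's immediate effect. Unlit trials measure R + C, and lit trials measure R + C + E. Subtraction hides C, although E now describes altered cortex.

Strong halorhodopsin silencing of interneurons can abolish responses and leave lasting burstiness in awake mouse auditory cortex. With one lab's unquantified observation and mixed results elsewhere, this is only a risk in ferrets.

Finding C requires R, so measure responses and spontaneous activity before illuminating. Increase from dim light only until spontaneous firing clearly rises. Remeasure unlit, and proceed if nothing has shifted.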